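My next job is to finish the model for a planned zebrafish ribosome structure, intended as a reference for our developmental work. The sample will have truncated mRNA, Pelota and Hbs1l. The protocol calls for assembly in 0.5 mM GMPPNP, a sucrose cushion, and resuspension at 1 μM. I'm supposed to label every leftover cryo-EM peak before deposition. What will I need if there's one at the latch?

I'll need the entire protocol, so I can list each reagent at its maximum concentration. From the grid buffer alone, I'd dismiss nucleotide outside the GTPase and reach for the yeast Hbs1 N-terminal domain. But rabbit ribosomes with the human factors can show GMPPCP-like latch density after the same dilution. The support for that is informal, and I can't assume it carries over to fish or GMPPNP. It does justify a quick fit.

I'll place Pelota's β3′-β4′ loop first, since it enters the channel. Anything with a protein fold or a connection to a chain can be built by homology. For a compact, detached peak, I'll try GMPPNP first.

A nucleotide that came along with the ribosomes might look just as good. I'll ask whether we have vacant-channel maps without GMPPNP but with both factors bound, and filter them to the same resolution as ours. Weaker density there would support my assignment. Nothing in this project warrants a new dataset for one peak.

If the fit is bad or the peak survives without GMPPNP, I'll leave it unmodeled. Otherwise I'll annotate it as a probable reconstitution artifact, note the 0.5 mM, and claim no function.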